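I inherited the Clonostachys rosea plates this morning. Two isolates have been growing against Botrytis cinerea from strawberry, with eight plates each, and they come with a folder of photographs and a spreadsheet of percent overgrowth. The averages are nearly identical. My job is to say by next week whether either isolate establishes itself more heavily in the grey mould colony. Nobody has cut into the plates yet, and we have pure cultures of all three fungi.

Can I just report a tie? The spreadsheet tells me how far each isolate has spread on top, but I have been asked how much is there. A thin veil and a dense felt can have the same area, and anything creeping between Botrytis and the agar is invisible. Trichoderma can invade that way. The evidence is narrow and I cannot assume Clonostachys does, so I will cut vertical sections through the contact zone on two plates per isolate and look.

For the other six, I need Clonostachys DNA copies per colony, measured by absolute qPCR.

The harvest matters most, because nothing downstream can recover what I leave behind. After a last photograph, I will lift everything within the Botrytis boundary, from the overgrowth right down to the layer on the agar, and nothing beyond it. A plug could miss the invaded patch. Each harvest gets weighed, frozen and ground separately, and I will extract a weighed portion.

I need Clonostachys-specific primers for a target present once per genome in both isolates. Pure Botrytis DNA must stay negative. Tenfold dilutions of a known standard will give me Cq = a + b × log10(copies), and I want the efficiency, 10^(−1/b) − 1, at about 90–110%. I will also dilute some extracts to check for inhibition.

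Copies per reaction are then 10^((Cq − a)/b). Multiplying by the dilution factor, by elution volume over template volume, and by harvest mass over extracted mass gives the colony total. I will avoid percentage of DNA, which would climb if Botrytis merely declined.

Each plate contributes one log10 total, and a difference d between isolate means is a 10^d-fold change. I should note sporulation too, since spores and dead cells contribute DNA. Even a clear difference will not tell me that Botrytis was killed.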